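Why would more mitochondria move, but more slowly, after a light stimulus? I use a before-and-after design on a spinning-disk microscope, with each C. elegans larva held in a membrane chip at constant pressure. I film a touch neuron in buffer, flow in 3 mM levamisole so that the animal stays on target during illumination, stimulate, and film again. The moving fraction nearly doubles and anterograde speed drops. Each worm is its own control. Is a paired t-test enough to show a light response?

A paired test cannot separate the light from the levamisole, because both arrive between your movies. That dose can by itself roughly double the fraction moving in touch neurons and take about a quarter off anterograde speed. Keeping the worm in one chip does not prevent this, since the effect occurs with or without compression.

The best fix is to run the whole sequence in buffer, relying on the membrane for restraint. To find out what produced your present result, assign stage-matched animals to four groups: buffer with sham illumination, buffer with light, drug with sham illumination, and drug with light. Hold pressure, timing, axonal region, and scoring constant.

For each worm, subtract the first moving fraction from the second, and do the same separately for anterograde speed. A light response should appear as a larger change than in the corresponding sham group. If drug with sham illumination reproduces your pattern, levamisole is sufficient to explain it.

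The drug's mechanism is unknown and its effect is characterized only narrowly, so use those shams to measure it at your exposure time.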